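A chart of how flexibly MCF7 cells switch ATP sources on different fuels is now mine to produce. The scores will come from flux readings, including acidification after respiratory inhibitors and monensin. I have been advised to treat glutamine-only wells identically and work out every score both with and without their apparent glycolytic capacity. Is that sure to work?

Left alone, the calculation can credit sugar-free cells with a sixth or so of the glucose capacity, giving them about 30% flexibility.

So yes, the advice will show me which conclusions depend on that signal. It cannot promise that the subtracted scores are true, since I might be removing real glycolysis.

I will run 2 mM glutamine beside 10 mM glucose and blanks, and chart both versions if glutamine clearly exceeds the blanks. Wherever a conclusion flips, I will check post-drug lactate against protons and discard only clearly unmatched acid.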